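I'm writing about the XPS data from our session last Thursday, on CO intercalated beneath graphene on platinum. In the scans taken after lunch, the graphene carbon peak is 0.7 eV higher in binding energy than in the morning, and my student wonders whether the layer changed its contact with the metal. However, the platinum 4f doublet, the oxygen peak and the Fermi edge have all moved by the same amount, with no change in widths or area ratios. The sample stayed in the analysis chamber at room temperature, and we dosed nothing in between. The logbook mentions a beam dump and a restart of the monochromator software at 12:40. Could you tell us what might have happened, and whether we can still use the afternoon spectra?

The photon energy almost certainly shifted when the beam dumped and the monochromator restarted, and your afternoon spectra should be fine after recalibration. A change in graphene's contact with platinum would move the carbon peak relative to the Fermi edge, but it cannot move the Fermi edge of a grounded metal. With everything shifting together and the widths and ratios unchanged, there is no sign that the sample changed.

An apparent increase of 0.7 eV in binding energy means the electrons arrived with 0.7 eV less kinetic energy, as they would if the true photon energy had fallen by that much while the software kept the nominal value. A lost calibration offset or a slightly different beam position could do this.

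Fit the Fermi edge for each half of the day, set it to zero, and apply the same correction to the associated core levels. That means subtracting about 0.7 eV from the afternoon binding energies. As a check, the bulk platinum 4f7/2 component should return to its morning value, near 71 eV, and the normalized spectra should overlay. For scans without their own Fermi edge, use that bulk component as the reference. Check the first scans after the restart individually, since the optics can drift while warming up.

If you used several photon energies, correct each separately, because monochromator errors usually grow with energy. An identical shift at very different photon energies would point instead to an analyser offset or sample bias, which the same referencing also fixes. The beamline scientist can check the settings on either side of 12:40, but you needn't wait for that to use the data.

In the methods, you could write: "Binding energies were referenced to the platinum Fermi edge. Spectra acquired after a beam interruption were corrected for a rigid 0.7 eV offset, with no change in line widths or relative intensities."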